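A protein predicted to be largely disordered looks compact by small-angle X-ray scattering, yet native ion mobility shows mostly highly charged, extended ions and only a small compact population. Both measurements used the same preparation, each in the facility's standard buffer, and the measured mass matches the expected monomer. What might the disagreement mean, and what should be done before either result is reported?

My first suspicion is that the two buffers favour different ensembles. SAXS buffers commonly contain about 150 mM salt, whereas native MS uses ammonium acetate, which may be more dilute or more concentrated. A disordered protein with high net charge expands at low ionic strength. One held compact by oppositely charged regions can instead expand as salt, including ammonium acetate, screens their attraction, so check both recipes and the charge pattern along the sequence. A change in pH or loss of a stabilising metal can also open the chain.

Electrospray is the other likely contributor. Disordered chains can acquire charge and extend as they leave the droplet, and extended forms often ionise better, so intensities are not solution populations.

Before reporting either result, I would do the following:

- Measure both in the same buffer, such as 150 mM ammonium acetate at matched pH. If the SAXS dimensions increase, the buffer was responsible.
- Run ion mobility at 20, 50 and 200 mM with gentle voltages and a folded control, to separate salt dependence from instrument activation. Compare the compact fraction over all charge states, weighted by intensity.
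- Check the SAXS subtraction, Guinier region and concentration dependence, ideally with SEC-SAXS, since oversubtraction or interparticle repulsion can mimic compactness.
- Examine the dimensionless Kratky plot and compare the radius of gyration with that expected for a disordered chain of this length, because compact need not mean folded.

If the disagreement survives, use SAXS for solution dimensions, ideally supported by diffusion NMR, and describe the mobility data as gas-phase conformations. Report both buffers in full.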